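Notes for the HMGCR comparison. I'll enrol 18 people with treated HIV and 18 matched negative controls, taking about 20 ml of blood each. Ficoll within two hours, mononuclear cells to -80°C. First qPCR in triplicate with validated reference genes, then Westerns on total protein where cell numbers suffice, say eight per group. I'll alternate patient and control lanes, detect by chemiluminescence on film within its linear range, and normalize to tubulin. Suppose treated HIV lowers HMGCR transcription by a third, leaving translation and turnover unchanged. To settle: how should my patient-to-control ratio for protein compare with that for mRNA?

At steady state, the amount of a protein equals its mRNA level multiplied by the translation rate per message and divided by the degradation rate constant. If transcription falls by a third and the other terms stay fixed, mRNA and protein both fall to two thirds. HMGCR is normally buffered by sterol-dependent degradation, but the supposition of unchanged turnover excludes that compensation. Its half-life of hours is also short compared with long-term treatment, so no lag is expected.

One possible distortion is that only participants with enough cells will be blotted. To erase the difference, selection would have to raise the patient-to-control ratio by about 50%, requiring a strong link between cell yield and HMGCR per cell that acts differently in the two groups. That is unlikely. Blood volumes of 20 ml typically yield roughly 20 million mononuclear cells, and differences in yield owe much to blood counts and recovery at the interface. Calculating the mRNA ratio for the same sixteen people also removes selection from the comparison between the two measurements.

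A second concern is recovery, since HMGCR is a membrane protein that can aggregate on boiling or be cleaved during extraction. Losing the same fraction from both groups would weaken the bands without changing their ratio, and nothing here suggests unequal losses. Total protein extracts retain the membrane fraction, alternating lanes guards against uneven transfer, and exposure within the linear range keeps both HMGCR and tubulin signals proportional to amount.

The patient-to-control protein ratio should therefore be about 0.67, matching the mRNA ratio. The Western estimate will be less precise, given film densitometry and eight people per group, so a modest numerical gap or a nonsignificant protein difference would not itself indicate post-transcriptional regulation.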